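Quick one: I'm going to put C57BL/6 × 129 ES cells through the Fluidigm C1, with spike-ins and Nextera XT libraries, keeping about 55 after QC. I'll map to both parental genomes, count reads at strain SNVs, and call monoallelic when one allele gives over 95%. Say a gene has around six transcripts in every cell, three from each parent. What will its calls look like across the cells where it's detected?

I start with three molecules from each parent, and each must survive lysis, be reverse transcribed, amplify, and yield a read covering a strain SNV. Many will fail somewhere. For this kind of C1 workflow, I would put overall recovery at roughly 10 to 20%, perhaps 40% in a very good run. Amplification can turn one survivor into hundreds of reads, so a convincing read count may represent a single molecule.

How much does that loss matter? If each molecule is recovered with probability p, an allele disappears with probability q = (1 − p)³. Among cells where I detect the gene, the fraction showing just one allele is 2q/(1 + q). At 10% recovery, about 47% of cells show the gene and 84% of those look monoallelic. At 20%, the figures are 74% and 68%. Even at 40%, about 36% of detections look monoallelic. I would need recovery of around 65% to bring that below one in ten, which is unrealistic here. Uneven amplification adds a few more calls above the 95% threshold, and deeper sequencing cannot restore lost molecules.

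I also wonder about mapping bias, but using both parental genomes should keep it far too small to turn an even ratio into 95:5.

So I expect most cells with detectable expression, roughly two thirds to 85%, to be called monoallelic, split about evenly between C57BL/6 and 129. Of your 55 cells, roughly 25 to 40 would show the gene, with about 20 to 30 monoallelic calls, even though every cell expresses both alleles equally. It will mimic random monoallelic expression. I would use the spike-ins to estimate recovery, allow for SNV coverage, and simulate this biallelic null, claiming real monoallelic expression only where the calls exceed it.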